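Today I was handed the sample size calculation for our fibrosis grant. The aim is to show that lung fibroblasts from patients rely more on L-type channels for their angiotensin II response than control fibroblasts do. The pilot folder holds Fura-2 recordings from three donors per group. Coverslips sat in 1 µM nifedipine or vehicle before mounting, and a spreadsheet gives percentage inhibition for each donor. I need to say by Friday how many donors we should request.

I could put the spreadsheet's means and variance into a power formula, but that assumes percentage inhibition measures channel block. Nifedipine on its own can drive Ca²⁺ upward in lung fibroblasts. A higher starting level or a depleted store would be scored as inhibition, and these files begin too late to show the drug arriving. I might be powering a study of how donors differ in a side effect. Support for that effect is slim, so I need to look for it directly in both groups.

First, I'll find out whether depolarisation lets Ca²⁺ in. I'll use about 50 mM KCl in place of equimolar NaCl, then angiotensin II as the positive control. If both groups respond to the peptide alone, the aim probably names the wrong channel.

Where potassium works, I need the stretch of recording we never collected. Fresh coverslips will get two minutes of plain buffer and then five to ten minutes of 1 µM nifedipine or vehicle, with acquisition running throughout. I'll cover the reservoir and take quick ratio pairs 5–10 seconds apart to limit UV breakdown.

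My measure per cell will be ΔR = R − R₀, the background-corrected 340/380 ratio less its drug-free mean. I'll believe a rise if it exceeds vehicle and noise, and if the 340 nm signal climbs while the 380 nm signal falls.

A rise means the pilot percentages are unusable. I can't subtract it away, since arithmetic won't refill stores. We would need new data with a structurally unrelated blocker, itself tested alone.

With a flat wash-in, I'll add angiotensin II without removing the drug and compare peaks and plateaus with same-day vehicle coverslips. If the blocker also reduces potassium-evoked entry, I can average coverslips within donors and use any inhibition for the power calculation.

Otherwise, I'll suggest redirecting the aim towards store-operated and TRP channels, starting with Ca²⁺ removal and add-back. Any number I give on Friday is provisional until these checks are done.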